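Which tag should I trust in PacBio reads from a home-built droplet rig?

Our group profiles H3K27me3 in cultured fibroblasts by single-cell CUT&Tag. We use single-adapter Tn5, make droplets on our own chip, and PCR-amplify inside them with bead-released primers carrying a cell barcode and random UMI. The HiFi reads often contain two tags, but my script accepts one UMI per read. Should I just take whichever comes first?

Compare them before choosing, because they will usually be two readings of one UMI. The complementary adapter ends likely snap together, letting a strand copy its own tag. That is normal for this chemistry and should hold with your chip and sequencer. Taking the first wastes a built-in error check.

Reverse-complement the second tag and allow a small edit distance, calibrated so that few within-cell shuffles qualify. For qualifying pairs, resolve differences using the better-quality base. Keep the remaining reads with both UMIs recorded. Tally your matches, since the ballpark of 80% may not transfer between devices.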